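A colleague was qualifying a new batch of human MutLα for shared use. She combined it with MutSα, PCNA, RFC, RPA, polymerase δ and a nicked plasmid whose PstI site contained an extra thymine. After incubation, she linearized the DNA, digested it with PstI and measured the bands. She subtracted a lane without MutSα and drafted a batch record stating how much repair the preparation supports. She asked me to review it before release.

The record does not yet demonstrate repair. PstI incises the insertion-free strand of the uncorrected site, so a MutLα nick within about five nucleotides on the opposing strand can yield identical fragments without synthesis. Her control hides this by removing the protein that recruits MutLα.

She should repeat the assay alongside a mixture missing polymerase alone, retaining MutSα, the other proteins, nucleotides and metals. Percent cleavage is 100 × fragments / (fragments + full-length linear DNA). The record should list both percentages and their difference as approximate synthesis-dependent repair. The artifact's size with her human proteins is uncertain, and this pair will estimate it. Endonuclease-dead MutLα should abolish it.

She should also withdraw the original subtraction, because removing the recognition complex can increase polymerase δ strand displacement and inflate background. Mispair dependence is better tested with the human counterpart of yeast Msh2-Msh6(F337A), which is defective in mispair binding. Human MutSα does not necessarily suppress displacement as the yeast complex can. Comparing mutant and omission lanes will show whether hers does.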